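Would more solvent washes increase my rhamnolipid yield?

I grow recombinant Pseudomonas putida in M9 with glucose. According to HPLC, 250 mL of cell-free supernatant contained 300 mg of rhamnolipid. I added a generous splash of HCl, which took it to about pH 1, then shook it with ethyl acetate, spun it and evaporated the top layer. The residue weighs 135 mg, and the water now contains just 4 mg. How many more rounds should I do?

Extract your next portion at pH 3.0, and skip the extra rounds on this water, which can return only 4 mg. Strong acidification promotes an interphase, a band between the liquids that can withstand centrifugation. It is probably protein and peptide, and it is the likeliest home of your missing material. Too little acid also promotes it, so if you overshoot, come back to 3.0 with NaOH before any solvent goes in.

Reserve a starting sample, then use 50 mL of ethyl acetate per 250 mL. Shake at room temperature for 30 minutes at about 250 rpm, centrifuge, and read both volumes, because some solvent dissolves in the water.

Multiply HPLC concentrations by volumes to get the starting mass S, aqueous mass A and organic mass O. Your recovery is O/S, while (S − A − O)/S estimates the share caught at the boundary.

If you kept that band, washing it with fresh solvent is sensible, though untested. The best pH is only roughly known, so compare triplicates at pH 2, 3, 4 and 5 if the band persists.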